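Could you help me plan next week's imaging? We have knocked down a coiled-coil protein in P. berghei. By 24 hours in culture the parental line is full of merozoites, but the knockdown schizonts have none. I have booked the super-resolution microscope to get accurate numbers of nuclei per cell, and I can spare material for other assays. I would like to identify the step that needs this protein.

The usual approach is to count DNA spots as nuclei, but separated chromosome sets can share one envelope. The last nuclear division accompanies segmentation, so your cells could miss it and still show plenty of spots. Sharper DNA images cannot settle this.

1. Make Giemsa smears every two hours, continuing past parental maturation to catch a delay. Score nuclear bodies and merozoites separately.
2. Alongside a late smear, incubate cells with Hoechst 33342 for ten minutes at 37°C. Record spots as "Hoechst foci", and check schizont DNA content by flow cytometry.
3. Score 100 schizonts per line and stain in each of three independent experiments, using bins of 2–5, 6–10 and over 10. The stains should roughly agree in segmented parental cells. Otherwise, fix your scoring.
4. Compare the lines within each stain. With normal DNA content, abundant foci but few Giemsa nuclei suggest a missed final division, two low counts suggest faulty segregation, and two normal counts implicate segmentation. Low DNA and low counts implicate replication.

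Use your microscope booking for an envelope marker, since this comparison has had little validation and Giemsa can blur neighbouring nuclei together.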